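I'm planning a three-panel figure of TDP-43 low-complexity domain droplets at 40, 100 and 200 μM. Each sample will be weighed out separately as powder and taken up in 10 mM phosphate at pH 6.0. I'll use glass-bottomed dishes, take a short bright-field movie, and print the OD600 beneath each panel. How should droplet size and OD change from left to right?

Best answer: Your series takes an aggregation-prone substance up to heavy loading, where responses sometimes reverse. Clumping explains some reversals, and others remain mysteries. An oily antibacterial peptide, for instance, can hold back bacteria on agar at a small dose and leave no clear zone at a large one, for reasons unknown.

Droplet size and OD are your equivalents of that zone. If you assume that both must climb, your right-hand panel will look like a weighing error, or a sample that has scarcely begun to separate.

What is known for this domain, admittedly from one tagged construct, is that the biggest droplets should be on the left. Expect a few micrometres, with fusion, at 40 μM, and less than a micrometre, without fusion, at 100 μM. From 100 to 200 μM, the OD can fall by about half. That low OD doesn't put you near the saturation concentration, since turbidity depends on droplet size as well as number.

Add 20 and 80 μM panels to outline the narrow fusion window. Equalise sample age and final pH, as more powder carries more leftover acid. Then mix some 200 μM sample with an equal volume of buffer and film for several minutes, looking for droplets to grow and OD to rise.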